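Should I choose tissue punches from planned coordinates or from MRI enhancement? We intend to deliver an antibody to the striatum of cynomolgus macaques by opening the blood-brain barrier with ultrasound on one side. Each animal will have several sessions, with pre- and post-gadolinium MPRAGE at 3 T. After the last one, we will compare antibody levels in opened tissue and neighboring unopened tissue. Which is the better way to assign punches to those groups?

Use enhancement, since coordinates only tell you where you aimed. However, openings in macaque deep gray matter can be hard to see on MPRAGE. If you miss one, you could put opened tissue in your unopened group and understate delivery.

The same openings can appear as distinct bright foci on T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo. This might reflect its darkening of flowing blood or a stronger response to dilute gadolinium. The evidence is limited and visual, labs disagree, and more accurate borders haven't been established, so test it before collecting tissue.

1. Acquire your pre-contrast MPRAGE and any oxygenation scans first.
2. Inject gadolinium at 0.2 mL/kg, after confirming that this gives the right dose at your agent's concentration. About 2.5 hours after sonication is workable. Keep the delay from injection to scanning constant.
3. Run both your usual post-contrast scan and SPACE. For SPACE, use TR 700 ms, TE 6.4 ms, 0.5 mm isotropic voxels and a 128 × 128 × 96 mm field of view.
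4. Register the images to the anatomy, search along the beam path, and outline enhancement by hand.
5. Inspect each focus in three planes and against the untreated side. Slow veins can stay bright, and capillary blood isn't reliably suppressed.
6. Over two to four of your early sessions, alternate which sequence goes first, at matched resolution and similar duration. Compare contrast-to-noise between the target and its mirror region, blinded outlines, and false foci in the untreated hemisphere. If the winner follows scan order, repeat with the same post-injection delay for both.

If SPACE wins in both orders, assign punches from its outlines, staying away from uncertain edges. If it ties or loses, assign them from MPRAGE, using pre-contrast subtraction and vessel masking as needed.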